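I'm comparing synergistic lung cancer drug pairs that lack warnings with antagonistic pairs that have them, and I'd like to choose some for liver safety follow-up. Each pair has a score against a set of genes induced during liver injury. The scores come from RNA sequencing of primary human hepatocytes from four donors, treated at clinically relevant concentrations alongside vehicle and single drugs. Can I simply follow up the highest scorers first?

Yes, that is a sensible order. A toxicity ranking can mislead when it comes from shortest paths between drug targets and toxicity genes on an interaction network. There, synergistic pairs without warnings tend to be near disease and toxicity genes alike. Your scores describe expression changes measured in treated liver cells, so network distance never enters them, and there is no reason to add propagation.

Proceed with the ordinary analysis. Estimate each pair's expression changes against vehicle, including donor in the model. Rank genes by the signed test statistic, calculate enrichment for your injury set, and adjust for multiple testing across pairs. Put strong positive scores first, provided the response is reasonably consistent among donors. Compare each leading pair with its single drugs to see whether one component accounts for the effect.

Then test those pairs across a concentration range, measuring ATP content, enzyme leakage and albumin secretion. If a synergistic pair tops the list, take it just as seriously as a flagged one, because the cells actually mounted that response.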